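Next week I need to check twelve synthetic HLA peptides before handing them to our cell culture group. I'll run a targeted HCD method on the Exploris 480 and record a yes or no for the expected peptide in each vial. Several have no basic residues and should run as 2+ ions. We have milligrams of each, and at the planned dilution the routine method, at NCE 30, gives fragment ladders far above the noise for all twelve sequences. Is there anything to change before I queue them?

The 2+ ions without basic residues deserve a moment's thought. On this instrument, precursors whose charge exceeds their number of Arg, Lys and His residues tend to do best at lower collision energies, sometimes around half the default. If I were looking for traces of these peptides in a tissue extract, staying at 30 could cost signal that I needed. I would then sweep from 4 to 42 for each charge state and use the optima I found.

Here, though, I need only detection, and the routine method already gives ample fragment signal for every sequence. Making a clear ladder taller would not change a yes into anything more useful. Tuning would take instrument time without affecting what I tell the cell culture group.

I'll dilute the stocks as planned, put blanks between them to watch for carryover, and check the precursor mass and the sequence fragments for each vial. All twelve go into the queue at NCE 30.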